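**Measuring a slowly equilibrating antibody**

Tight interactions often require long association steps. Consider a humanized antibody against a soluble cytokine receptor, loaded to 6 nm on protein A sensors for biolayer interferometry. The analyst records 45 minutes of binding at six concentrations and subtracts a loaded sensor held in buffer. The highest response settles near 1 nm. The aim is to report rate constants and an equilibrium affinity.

A flat trace shows only that signal gains and losses balance. For some antibodies, antigen binding accelerates release from protein A, and continued binding can temporarily mask that release. The reference contains only free antibody and therefore underestimates the loss. Here, shedding a twentieth of the load would cost about a third as much as the entire observed response.

To distinguish this from equilibrium, expose equally loaded sensors to the highest antigen concentration, an unrelated protein, and buffer. Include an unrelated antibody exposed to antigen. Continue well past the plateau, for up to two hours, and examine the data before subtraction. A decline that outpaces the reference only for the specific pair indicates induced release, and descent below the reference strengthens the case.

When release occurs, determine the constants with antibody coupled covalently to amine-reactive sensors. Brief associations at low concentrations lessen the distortion but may not reach equilibrium. Accept any long capture run only after covalent coupling yields matching shapes and constants, and assess every antibody–antigen pair separately.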